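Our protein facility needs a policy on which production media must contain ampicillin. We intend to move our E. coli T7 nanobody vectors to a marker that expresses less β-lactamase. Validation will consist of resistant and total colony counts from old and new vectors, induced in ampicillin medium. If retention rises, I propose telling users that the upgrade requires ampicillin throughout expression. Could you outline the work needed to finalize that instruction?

Add induced cultures of both vectors in medium without ampicillin. Your instruction claims that the upgrade needs the drug, and cultures that all contain it cannot test that. For GFP made from pET15b in BL21(DE3), the weakened marker improves retention about equally with or without ampicillin. Nanobodies need their own check, because the role of selection with other proteins is unsettled.

Choose each vector's dose so that untransformed cells die and carriers plate fully, since the customary dose can kill cells with a weakened marker. Keep your starter procedure as it is, and include uninduced cultures. Sample six hours after induction and after overnight growth, moving earlier if both vectors are already mostly lost.

Express retention as resistant colonies over total colonies. Then calculate new minus old in each medium.

If the improvement shrinks without ampicillin, selection contributes, and your instruction should specify the validated dose. If it stays similar, tell users that the improvement for that nanobody does not require ampicillin during expression, and keep selection in the starters.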